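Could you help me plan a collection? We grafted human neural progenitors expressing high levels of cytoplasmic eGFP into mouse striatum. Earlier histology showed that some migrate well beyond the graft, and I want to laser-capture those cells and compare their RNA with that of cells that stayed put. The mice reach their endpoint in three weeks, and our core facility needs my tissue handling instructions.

Get sucrose into the brains before freezing, and leave out all fixative. Ask the core to perfuse 20 ml of phosphate-buffered saline, then 20 ml of buffered 20% sucrose, and to refrigerate each brain overnight in 30% sucrose. Direct freezing risks making your migrants too faint to find, whereas fixing impairs their RNA. Sucrose keeps bright mouse microglia identifiable after ethanol and xylene, with RNA integrity numbers above 8 attainable. Grafts may behave differently, so process one spare animal first, checking fluorescence after drying and RNA quality after capture.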